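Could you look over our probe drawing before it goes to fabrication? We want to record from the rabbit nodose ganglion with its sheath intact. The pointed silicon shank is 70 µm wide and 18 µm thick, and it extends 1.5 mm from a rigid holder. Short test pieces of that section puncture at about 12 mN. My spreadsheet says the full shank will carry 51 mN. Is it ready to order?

Resize it first. Your 51 mN assumes a pinned tip (K = 0.7), but even a sharp tip can skate on a curved ganglion, and the tissue can roll. Use the fixed-free value, K = 2, in P = π²EI/(KL)², with I = wt³/12 and E = 169 GPa. The buckling load falls eightfold to about 6 mN, half what you need.

Thicken the shank to about 23 µm, remeasure the puncture force at that thickness, and recalculate. Only then add a safety margin for force scatter and fabrication tolerance.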